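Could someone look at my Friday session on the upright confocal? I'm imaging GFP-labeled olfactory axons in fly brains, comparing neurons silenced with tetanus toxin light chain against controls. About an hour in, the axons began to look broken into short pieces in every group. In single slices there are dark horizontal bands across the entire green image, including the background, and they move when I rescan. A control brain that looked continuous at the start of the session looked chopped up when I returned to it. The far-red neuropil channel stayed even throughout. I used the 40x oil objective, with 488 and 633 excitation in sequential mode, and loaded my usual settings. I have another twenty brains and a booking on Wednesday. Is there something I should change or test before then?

My best bet is unstable 488 excitation, from either the laser or the electronics controlling its power. Bands that cross the background and move between scans arise during acquisition, as the signal drops out for several scan lines. The steady far-red channel argues against focus or oil problems, and your brains are very likely fine. The next candidate is an intermittent green detector or its connection.

Send the facility manager a few raw slices now and ask for a test before Wednesday. Let the system run for at least an hour, since the delayed onset suggests a heat-related fault. Then take a five to ten minute single-plane time series of a fluorescent plastic slide at 488, with averaging off, recording green fluorescence and transmitted light together. Matching bands in both implicate the excitation, while bands only in green implicate detection. You can confirm the latter by sending the green emission to another detector.

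If it is the excitation, have the manager check the cooling and power control. For an argon laser, also check that it is out of standby and at the recommended tube current. If it is the detector, using another one should get you through Wednesday, provided you image every group that way. Should the fault persist, use another confocal or postpone. Extra averaging would only disguise it.

Keep the twenty brains dark at 4°C, where stained samples in antifade mountant will usually last for weeks. On Wednesday, image Friday's control first and return to it every half hour or so, alternating groups in between so that any drift affects them equally.

Don't score fragmentation or intensity from Friday's affected stacks, because the artifact mimics the damage you might expect from tetanus toxin. Check the earlier stacks slice by slice too, with the contrast raised to show the background, as maximum projections can hide banding. You should be able to reimage the same slides once the signal is stable.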